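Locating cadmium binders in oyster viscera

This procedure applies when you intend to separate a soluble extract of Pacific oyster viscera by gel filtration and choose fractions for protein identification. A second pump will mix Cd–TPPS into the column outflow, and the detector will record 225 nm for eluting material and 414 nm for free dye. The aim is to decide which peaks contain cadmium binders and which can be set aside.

1. Use a reagent of 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. Protein can shift the absorption maximum, so a flat trace without detergent does not exclude a binder. This SDS level can control the shift better than lower ones.
2. Scan 2 µM cadmium-free TPPS with and without your heaviest protein load, each with and without SDS. Support for the shift is slight, so see for yourself whether the peak's position or height changes and whether SDS repairs it.
3. Confirm that in SDS the Cd–TPPS blank remains at 432 nm and a known binder responds. If either fails, or the peak is not repaired, the trace is unreliable and you should use ultrafiltration with ICP-MS.
4. Run the column without detergent at 1 mL/min, adding reagent downstream and recording both wavelengths. This avoids unfolding proteins during separation.
5. Repeat without reagent and collect 1 min fractions, so that they contain no added dye, cadmium or SDS.
6. Because SDS may destroy metal sites, verify important positive and negative fractions by a method that needs neither dye nor detergent.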